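Cellular thermal shift assays are designed to show that a drug binds its target, by detecting a change in the protein's resistance to heat. The inhibitor GSK′872 binds and inhibits the purified kinase RIPK3, however, while giving no detectable shift in cells. The reason is unknown.

Screens against Theileria, a parasite that makes white blood cells proliferate, often use host growth to report parasite survival. A compound can cut parasite numbers while the hosts keep dividing for days, possibly because the survivors suffice. Both methods watch a consequence that the real event need not have.

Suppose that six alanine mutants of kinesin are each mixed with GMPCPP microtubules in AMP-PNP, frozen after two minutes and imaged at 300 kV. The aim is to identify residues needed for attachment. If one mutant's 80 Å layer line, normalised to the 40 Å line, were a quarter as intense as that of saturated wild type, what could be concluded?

Attachment is again being judged by a separable consequence, the formation of a regular array, and cases that achieve only the first will be missed. The layer line corresponds to the heat shift or the growth arrest, although here the gap is understood. Intensity scales roughly as f² × exp(−4π²σ²/80²), for occupancy f and root-mean-square axial displacement σ in ångströms. Half coverage by rigid heads and full coverage with 15 Å displacement both give a quarter. A residue that merely steadies the head could thus be declared necessary for binding.

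Because the line mixes order with occupancy, even after normalisation, coverage needs its own measurement. Sum segments in real space regardless of apparent decoration, scale to the tubulin wall, and integrate the outer density over a band wide enough for smeared heads. Compare with bare and saturated controls. Read substantial density with a weak line as disorder, and check it by co-sedimentation in the same nucleotide and buffer.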